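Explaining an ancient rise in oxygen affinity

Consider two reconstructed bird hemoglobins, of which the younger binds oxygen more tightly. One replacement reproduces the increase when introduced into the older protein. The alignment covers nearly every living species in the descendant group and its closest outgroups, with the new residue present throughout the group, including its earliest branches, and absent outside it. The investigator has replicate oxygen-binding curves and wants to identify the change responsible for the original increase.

A hasty attribution can assign a real biochemical effect to the wrong period of history. This happens when a handful of sampled descendants acquired the same residue separately and the relatives that lack it were left out. Reconstruction then joins several late events into one early event, and the mutant passes its functional test anyway.

Here, almost no living relatives have been left out. The earliest branches carry the residue, as do the later ones, while the closest outgroups lack it. Dense sampling therefore already supports a single origin on the branch of interest, and a further search for sequences is unnecessary.

Proceed with the ordinary analysis. Fit each binding curve to obtain P50, the oxygen pressure at half saturation. Compare the older ancestor, its mutant and the younger ancestor at matched pH, temperature and effector concentrations, giving the uncertainty across replicates. Report the site's posterior probabilities at both nodes alongside these values. Because its placement and its effect agree, the replacement can be named as the likely historical cause of the increased affinity.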